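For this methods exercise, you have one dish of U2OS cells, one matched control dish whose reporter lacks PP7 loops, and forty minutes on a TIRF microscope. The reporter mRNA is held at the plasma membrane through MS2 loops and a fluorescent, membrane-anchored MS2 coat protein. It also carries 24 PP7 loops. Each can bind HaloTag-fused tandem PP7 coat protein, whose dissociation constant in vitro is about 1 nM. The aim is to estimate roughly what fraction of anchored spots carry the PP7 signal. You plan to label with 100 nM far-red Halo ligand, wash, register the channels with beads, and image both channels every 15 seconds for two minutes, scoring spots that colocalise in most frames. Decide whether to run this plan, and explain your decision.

Your plan depends on a PP7-bearing transcript staying visibly labelled for most of nine frames, so coat protein dissociation is the first thing to examine. An affinity measured in vitro may not hold in a cell, and a single binding site could flicker on and off. Here, though, each transcript has 24 sites, and the wash removes free dye while leaving the coat protein inside the cell. Individual proteins can exchange without the spot disappearing. You are scoring presence, so full occupancy is unnecessary.

Incomplete Halo labelling fails as an objection for a similar reason. Even if only half the loops were occupied and half those proteins carried dye, a transcript would average six fluorophores, and very few would have none. Labelling at 100 nM is ordinary practice, and the attachment is covalent. Nine exposures should also cause little bleaching with a typical far-red Halo dye at sensible power.

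Could the spots escape between frames? Free mRNAs would readily leave the TIRF field in 15 seconds, but yours are tethered to the membrane. From what I know of such reporters, multiple anchors also slow lateral movement considerably. Bead registration deals with the offset between colours, and requiring agreement in most frames tolerates an occasional miss while rejecting passing encounters.

Unbound coat protein, residual dye or bleed-through could produce false matches. TIRF limits the cytoplasmic background, and your control without PP7 loops measures what remains under the same scoring rule. Some anchored spots might be coat protein clusters or partial transcripts, which would matter if you were claiming a binding efficiency for intact mRNA. You are asking only what fraction of anchored spots carry the signal, and that is what you will count.

Time is adequate too, since forty minutes accommodates registration and several two-minute fields from each labelled dish.

I am fairly confident this will deliver the rough estimate you want, with the control showing the background level of colocalisation. Run the plan as written.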